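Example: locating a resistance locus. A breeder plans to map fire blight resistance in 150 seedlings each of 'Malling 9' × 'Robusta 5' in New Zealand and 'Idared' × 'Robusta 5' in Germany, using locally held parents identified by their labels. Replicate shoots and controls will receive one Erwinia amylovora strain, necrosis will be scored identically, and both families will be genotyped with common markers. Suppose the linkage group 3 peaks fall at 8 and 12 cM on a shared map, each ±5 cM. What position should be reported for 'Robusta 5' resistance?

The obvious reading is that both families detect the same locus, at about 10 cM. The peaks are only 4 cM apart, and each lies within the other's interval, which is ordinary sampling scatter for families of 150.

That reading could be undone if the two trees labelled 'Robusta 5' were different genotypes, since collections do contain mislabelled material. Pooling would then blend results from two donors. However, a wrong tree would have to carry its own resistance at nearly the same place on the same chromosome. It would also have to escape notice during genotyping, where the common markers show which alleles each donor passed on. Nothing here suggests such a mismatch. Using one strain and one scoring method also makes the two estimates directly comparable.

The single-locus reading therefore holds. The breeder should report 'Robusta 5' resistance at roughly 10 cM on linkage group 3, giving both family estimates and their intervals (3–13 and 7–17 cM), and choose markers flanking that region for selection.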